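Seeing similar amounts of stain from two bacterial wells, you might conclude that the biofilm hadn't responded. But the assay dissolves both the ring at the air surface and the film on the bottom. A thick ring can make substantial growth below almost invisible.

Something similar happens in the kidneys of mice treated for Fabry disease. One class of stored lipid falls, while others stay put, and nobody knows why. Add them up, and a better treatment looks barely better. Each time, the responsive part has been lumped in with material that doesn't follow it.

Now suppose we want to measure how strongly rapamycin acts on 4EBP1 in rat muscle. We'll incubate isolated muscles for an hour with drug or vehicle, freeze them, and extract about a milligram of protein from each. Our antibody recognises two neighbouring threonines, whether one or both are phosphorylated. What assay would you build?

Ask what gets lumped together here. The doubly phosphorylated protein is our bottom film, or our treatable lipid. The singly phosphorylated protein is the ring, with an extra twist: removing one phosphate from the double form adds to it. We can only suspect that it accumulates in muscle, but if so, a blot would understate inhibition, and a flat band could pass for resistance in responsive tissue.

To find out, let the antibody collect the forms and a mass spectrometer tell them apart. Digest 100 to 200 micrograms, preserving the epitope with both sites on one peptide. Give every digest equal amounts of heavy standards for both forms, then capture on antibody beads. The forms lie about 80 daltons apart. Measure each against its own standard, correct for total 4EBP1, and compare drug with vehicle one form at a time.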